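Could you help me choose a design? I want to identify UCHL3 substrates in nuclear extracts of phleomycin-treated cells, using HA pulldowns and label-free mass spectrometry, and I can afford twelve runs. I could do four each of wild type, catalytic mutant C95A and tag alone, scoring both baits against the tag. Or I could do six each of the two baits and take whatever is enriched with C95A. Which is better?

The second design lets a candidate through only if it shows the classic behaviour. Wherever a standard is borrowed from familiar examples, real cases from a different class fail it, and better precision doesn't bring them back. The pocket-finding program FTMap is a good illustration. Its cutoff from soluble proteins dismisses many real drug pockets in membrane receptors, probably in part because other sites draw off its simulated probes.

Your borrowed standard comes from deubiquitylases whose inactive mutants trap substrates. Anything that binds your two baits equally, or prefers the active one, would be dismissed as a non-substrate. For UCHL3 this is a real loss: wild type captures Ku80 and can deubiquitylate it in vitro, but C95A doesn't detectably bind it. The mutant holds free ubiquitin, which probably shuts substrates out, although that explanation is inferred from blots.

Use the first design, with wild type as your main bait. Test each bait against the tag, beginning with twofold enrichment at a 5% false discovery rate, and pool the hits. Only then calculate log2(mutant/wild type), normalised to bait abundance, and use it to describe hits without excluding any. Take consistent wild-type-only binders forward to reciprocal immunoprecipitation and a separate test of catalysis.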